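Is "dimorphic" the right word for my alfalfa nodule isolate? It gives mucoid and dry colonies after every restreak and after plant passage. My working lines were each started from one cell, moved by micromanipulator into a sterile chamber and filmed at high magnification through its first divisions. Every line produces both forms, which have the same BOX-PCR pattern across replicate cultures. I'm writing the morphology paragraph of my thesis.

Yes, that is a reasonable description. Recurring colony types can mislead when cultures are purified only by streaking or plant passage, because two organisms may stay attached and found a colony together. Such cultures need vigorous detergent dispersal before interpretation. Your lines, however, each began with one directly observed cell and still produced both forms, so a mixed founding clump cannot explain them. The matching fingerprints agree with that. Go ahead and describe one dimorphic strain, giving the appearance of each form, the growth conditions and how you established the lines.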